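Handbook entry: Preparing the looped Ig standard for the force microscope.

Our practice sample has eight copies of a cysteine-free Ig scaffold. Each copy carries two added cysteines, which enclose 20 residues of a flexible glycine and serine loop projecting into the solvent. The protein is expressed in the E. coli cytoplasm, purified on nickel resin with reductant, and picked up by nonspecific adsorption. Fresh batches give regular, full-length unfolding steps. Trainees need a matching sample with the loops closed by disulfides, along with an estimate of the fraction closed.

Use ordinary peroxide oxidation for this construct. Peroxide falls short when a cysteine pair is buried in a folded domain, where it can stay mostly reduced for days and calls for 1 mM CuCl₂ as a catalyst. These cysteines sit on a loop in the solvent, so the oxidant can reach them directly.

1. Desalt the protein into 10 mM HEPES at pH 7.2 with 150 mM NaCl, because leftover reductant works against the oxidation.
2. Set aside an untreated aliquot. It provides the reference step size and reveals any oxidation by air.
3. Add hydrogen peroxide to 0.3% and leave the sample overnight at 4 °C, as a starting condition. Leave out copper, which would add a risk of side-chain damage to a reaction that should work without it.
4. Run size exclusion into the same buffer with 1 mM EDTA. This removes peroxide and separates out aggregates and linked chains. Add no TCEP, since it would reopen these accessible bonds.
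5. Check the intact mass. Each disulfide removes 2 Da, whereas gains in multiples of 16 Da indicate added oxygen. If you see such gains, use less peroxide or a shorter incubation.
6. Predict the step size before pulling. A disulfide removes roughly 0.4 nm of contour length per enclosed residue, so 20 residues remove about 8 nm. Convert this to extension at your pulling force with the worm-like chain model, which gives a somewhat smaller difference.
7. Pull both samples hard and long enough to unfold every domain. The two forms may differ in strength, and missing the stronger one would bias the count.
8. Divide the number of shortened unfolding steps by the number of all unfolding steps. Record this as the fraction closed, next to the value for the untreated aliquot, so that trainees know what to expect from the batch.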